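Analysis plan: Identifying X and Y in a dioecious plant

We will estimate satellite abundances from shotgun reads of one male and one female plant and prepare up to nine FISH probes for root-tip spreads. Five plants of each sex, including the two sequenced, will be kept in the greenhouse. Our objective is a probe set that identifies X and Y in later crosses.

**Selection.** Round one will comprise the family with the greatest male/female ratio and three highly or moderately abundant families close to 1, with the largest families eligible. Ratios alone are insufficient because they pool all chromosomes. They cannot detect relocated arrays, are flattened by shared autosomal copies, and can be inflated by autosomal polymorphism. Direct evidence is limited to about one frog satellite per failure, so our slides will show whether these matter here.

**Scoring.** Each probe will be mapped in all ten plants. It will pass if its position or intensity consistently differs between X and Y, with the X pattern confirmed in females.

**Later candidates.** Remaining biased families will be tried starting with the most abundant in each direction. Rare families with at least twofold male enrichment or no female reads will stay eligible, by analogy with W-exclusive probes in a fish.

**Decision.** Should only the biased probe pass, biased families will come next. Should an unbiased probe pass or the leader prove autosomal, we will select three of the remaining five by abundance regardless of ratio.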